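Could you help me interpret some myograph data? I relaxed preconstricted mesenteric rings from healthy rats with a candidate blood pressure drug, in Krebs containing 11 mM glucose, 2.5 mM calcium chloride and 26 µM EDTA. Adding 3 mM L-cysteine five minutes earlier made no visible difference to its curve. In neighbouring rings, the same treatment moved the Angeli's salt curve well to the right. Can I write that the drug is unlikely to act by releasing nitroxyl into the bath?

Yes, provided your estimates are reasonably precise. Overlapping curves mislead when the Krebs has no metal chelator, because cysteine can then miss even a known nitroxyl (HNO) donor in healthy mesenteric arteries. Your buffer contained EDTA, and the Angeli's salt shift confirms that scavenging worked. Analyse the data you have in the ordinary way.

1. Fit the full curves for each animal to obtain pEC50 and maximal relaxation.
2. For both agents, calculate ΔpEC50 as control pEC50 minus pEC50 with cysteine. The fold shift is 10^ΔpEC50.
3. Calculate the change in maximum too, since a lower plateau would count as inhibition even without a shift.
4. Give confidence intervals for both changes, and check that those for your drug exclude a meaningful inhibition.

If they do, write that cysteine inhibited Angeli's salt but not the drug, which argues against extracellular HNO as the mediator. Keep the word "extracellular", because the result does not rule out HNO formed inside cells. Include the buffer recipe and show the two sets of curves together.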